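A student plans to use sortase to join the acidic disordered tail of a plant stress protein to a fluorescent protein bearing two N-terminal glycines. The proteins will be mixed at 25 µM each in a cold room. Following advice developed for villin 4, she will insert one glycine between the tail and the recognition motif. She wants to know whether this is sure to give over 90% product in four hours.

**1. What is the added glycine known to achieve?**

It speeds up a particular slow junction. When the motif directly follows the acidic end of the 35-residue villin 4 segment, ligation remains incomplete at four hours, so disorder alone is insufficient. The nearby acidity is the probable cause. Adding one glycine gives over 90% conversion within four hours, and adding a ten-residue linker of two G4S units gives complete conversion within 30 minutes. These times hold for 50 µM villin fusion, 10 µM SrtA7M and 10 mM triglycine at room temperature, in 20 mM PIPES pH 6.8 and 50 mM NaCl.

**2. Can she count on the same outcome?**

No. Her design is a sensible start, but she has changed the tail, lowered the temperature and replaced a 200-fold excess of small peptide with one equivalent of protein. The one-glycine villin fusion does join to diglycine-tagged villin headpiece without an excess of that partner, so an equimolar reaction is reasonable to try. Her yield and incubation time must come from her own measurement.

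**3. What should she do before scaling up?**

She should work out how much product she needs, then run a small cold-room reaction with both real proteins at 25 µM. Samples stopped at 30 minutes and four hours go on an SDS-PAGE gel beside the starting mixture. Loss of the substrate band and growth of the larger product band provide an estimate of conversion.

If there is too little product, she should try the ten-residue linker, running it beside the one-glycine version and a direct fusion. Acceleration with a spacer implicates the junction. No gain even with the long linker directs her to the enzyme, partner or conditions, including temperature. If the one-glycine version already supplies enough product and she can remove the unreacted proteins, she should keep it and scale up.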